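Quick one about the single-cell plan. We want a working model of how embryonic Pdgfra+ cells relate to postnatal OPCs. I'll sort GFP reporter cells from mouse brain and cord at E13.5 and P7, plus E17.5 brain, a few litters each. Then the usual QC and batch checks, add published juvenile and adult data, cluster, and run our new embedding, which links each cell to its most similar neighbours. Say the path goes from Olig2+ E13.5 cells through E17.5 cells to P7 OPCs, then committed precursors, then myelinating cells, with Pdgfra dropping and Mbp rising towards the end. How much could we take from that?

Let's ride along with one cell. It is cut from its neighbours, digested warm, kept waiting and sorted. Within minutes it switches on stress genes such as Fos, but an hour or two won't turn a precursor into a myelinating cell, so its identity should reach the measurement intact. Its GFP can outlast Pdgfra expression, but we place it by its RNA.

Could our embedding then invent its position? Linking nearest neighbours can bridge unrelated populations, but here it would have to accidentally reproduce both the sampling ages and the established progression from Pdgfra to Mbp. That is unlikely, and a standard trajectory method offers a cheap check.

Our cell also dies when measured, so we never see its descendants. Some P7 OPCs, especially in the forebrain, come from later waves that weren't yet Pdgfra-positive at E13.5. They could pass through similar states without descending from the population we sorted.

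We can take this as a sound working model: Olig2+ embryonic Pdgfra+ cells progress through an E17.5-like state to OPCs, committed precursors and myelinating cells. The intermediate is sampled only in brain, and establishing how many postnatal OPCs descend from the E13.5 cells would take timed fate mapping.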